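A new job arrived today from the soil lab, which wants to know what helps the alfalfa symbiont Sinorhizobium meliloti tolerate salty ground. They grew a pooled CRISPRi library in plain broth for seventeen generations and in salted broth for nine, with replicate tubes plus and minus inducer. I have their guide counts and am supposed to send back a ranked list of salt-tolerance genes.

Most people would start with log2 fold change per generation, and I'm tempted too. But once a guide stops falling, extra generations only enlarge the denominator. Housekeeping genes could then top my salt list with excellent P values.

I'll first see whether plain-broth fold changes are consistently 17/9 times the salted ones. If that relationship curves, my route is through doublings:

1. I express adequately covered guides per million reads, taking each broth's minus-inducer average as b.
2. For plus-inducer abundance x after m generations, I calculate n = m + log2((x + 0.5)/b).
3. I align n over all induced tubes jointly by cyclic LOESS, producing n*.
4. I recover their counts as b × 2^(n* − m), adjust to the original library sizes, and round.
5. I rank DESeq2 interactions from ~ broth * exposure. Exposure is on/off if corrected fold changes now match in scale, and induced generations if the 17/9 ratio holds.

The method is not well tested and presumes that most equally depleted guides respond alike in both broths. I'll check that ribosomal genes rarely score and ask for individual growth curves of the leaders. Next time, I'll request equal generations.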